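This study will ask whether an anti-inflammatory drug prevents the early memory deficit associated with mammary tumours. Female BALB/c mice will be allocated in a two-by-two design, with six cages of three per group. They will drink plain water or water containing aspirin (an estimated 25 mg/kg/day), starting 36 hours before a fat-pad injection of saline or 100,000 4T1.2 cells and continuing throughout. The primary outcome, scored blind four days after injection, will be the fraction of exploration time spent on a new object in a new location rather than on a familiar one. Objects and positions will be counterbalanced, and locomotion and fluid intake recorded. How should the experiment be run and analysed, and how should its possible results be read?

The aspirin must first get from bottle to mouse. For a 20 g animal drinking roughly 3–4 mL daily, the target dose requires about 0.15 mg/mL, which dissolves readily. Some will hydrolyse to salicylate, a much weaker cyclooxygenase inhibitor, but at room temperature this takes days, so daily replacement keeps the loss small. Recorded intake, corrected for drips, will reveal any underdosing. Further conversion in the gut and liver is part of normal oral aspirin action.

Absorbed drug reaches the tumour too, so better memory might reflect fewer cancer cells. That would require a substantial reduction in burden within four days. At this stage the inoculum is barely established, metastasis should be negligible, and low-dose aspirin is unlikely to shrink it much. This is therefore an improbable explanation, and terminal fat-pad histology can check it better than callipers can.

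The experiment can run as designed, with cages randomised, testing order balanced, and a fixed retention interval and minimum exploration criterion. Total exploration should be reported alongside the fraction, which conceals it. Because water is shared, the analysis should use six cage means per group or a mixed model with cage as a random effect. The primary test is the tumour-by-aspirin interaction, reported with its confidence interval.

If untreated tumour mice fall towards 0.5 while treated tumour mice remain near both saline groups, with a supporting interaction and similar activity, aspirin has prevented the early deficit. That would be consistent with an anti-inflammatory action without proving the mechanism. Equal improvement in saline and tumour mice would indicate a general drug effect. A persisting deficit despite adequate intake would mean this regimen does not prevent it, within the precision achieved. If untreated tumour mice show no deficit, prevention has not been tested.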